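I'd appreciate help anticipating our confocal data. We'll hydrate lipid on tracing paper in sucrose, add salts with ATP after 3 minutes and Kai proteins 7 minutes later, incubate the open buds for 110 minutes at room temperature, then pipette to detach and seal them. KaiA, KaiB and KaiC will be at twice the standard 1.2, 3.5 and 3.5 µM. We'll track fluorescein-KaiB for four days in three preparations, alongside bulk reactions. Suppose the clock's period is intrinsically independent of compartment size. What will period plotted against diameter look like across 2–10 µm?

The Kai period depends on protein ratios and temperature, and is fairly tolerant of changes in total concentration. A size trend could therefore appear if small and large vesicles ended up with systematically different mixtures.

Loading is the first place I would look, but proteins diffuse across a few micrometres in under a second. Even allowing for narrow bud necks, 110 minutes should give them ample time to enter before sealing. Molecule numbers are also comfortable. A 2 µm vesicle holds about 4 fL, which at your concentrations means roughly 3,000 KaiC hexamers and 3,000 KaiA dimers, so counting noise is only about 2%.

Individual vesicles will still vary in loading, and any protein lost to the membrane will count for more in the smallest ones. Some of those may oscillate poorly, but doubling the concentrations gives you a margin against that.

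Among oscillating vesicles, expect an essentially flat plot from 2 to 10 µm, centred near your bulk period of roughly a day, probably with more scatter at the small end.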